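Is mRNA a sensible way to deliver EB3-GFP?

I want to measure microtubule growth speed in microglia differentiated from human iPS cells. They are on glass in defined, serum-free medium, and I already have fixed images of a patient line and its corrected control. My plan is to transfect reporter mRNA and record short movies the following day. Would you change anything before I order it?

Go ahead with mRNA. It can be an unnecessary detour in neonatal mouse shake-off microglia grown in serum, where single-stranded AAV-DJ with a CBh promoter, at 5 × 10^4 genomes per cell, gives trackable expression within two days. Even there, labs report mixed results and a pilot is needed. Your cells are human and serum-free, so that shortcut cannot be assumed to apply. Titrate the mRNA, choose the smallest amount giving distinct comets, and check inflammatory markers against mock-transfected and untreated wells.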